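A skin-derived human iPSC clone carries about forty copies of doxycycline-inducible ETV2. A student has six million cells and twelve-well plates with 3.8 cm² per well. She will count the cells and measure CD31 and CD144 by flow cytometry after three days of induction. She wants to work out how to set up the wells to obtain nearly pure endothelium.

Let E be the surviving converted cells and U the surviving unconverted cells. Cytometry reports P = E/(E + U), so 90% purity requires E/U = 9.

That ratio depends strongly on base medium. Expect roughly 0.4 in LaSR, 4 in mTeSR and above 9 in plain DMEM/F12, with added insulin lowering the last. Unsupplemented medium may disadvantage unconverted cells, although this is unproven.

Later growth that multiplies E and U equally raises yield but leaves P unchanged. It follows that she should secure purity first, using insulin-free DMEM/F12 with only 1 µg/mL doxycycline for three days.

Because counts decline in that medium, spare growing space is unnecessary. Near confluence requires 100,000–300,000 cells/cm², or 380,000–1,140,000 per well, seeded a day earlier on Matrigel in mTeSR with ROCK inhibitor.

Numbers are restored after day 3 by replating on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.

The ranking is thinly supported and inconsistent across laboratories, so she should measure P in all three media before scaling up.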